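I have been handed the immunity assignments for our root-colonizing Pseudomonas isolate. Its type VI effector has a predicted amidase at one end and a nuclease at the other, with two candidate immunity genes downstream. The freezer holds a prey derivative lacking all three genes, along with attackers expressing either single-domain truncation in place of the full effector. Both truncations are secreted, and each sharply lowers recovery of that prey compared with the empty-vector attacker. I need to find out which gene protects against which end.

Will kin be enough as prey? They mislead when a delivered, functional domain fails to kill them even without immunity, which also hides its immunity partner. That would call for a susceptible second species and an attacker stripped of its other antibacterial effectors. But both of my truncations already kill kin, so I can measure rescue from each.

I will go ahead with self-competition, giving the prey an empty vector, either candidate, or both, and comparing log counts. Each domain pairs with the gene that protects against it when the other gene does not.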